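To learn whether an enzyme prefers heavily methylated pectin, people compare how fast it cuts different commercial pectins. I read that these also differ in chain length, and that shorter ones are often cut faster, though the link is only correlational. One fragmented product could fake a preference for methylation.

Microbiologists rank bacterial surfactants by the halo around colonies on oil-misted agar. Yet halo width also reflects how far the molecules travel. A potent strain can have a modest halo, probably because its poorly soluble surfactant stays near the colony.

In both, a sample can win by having more of something nobody meant to test. Now for my own job.

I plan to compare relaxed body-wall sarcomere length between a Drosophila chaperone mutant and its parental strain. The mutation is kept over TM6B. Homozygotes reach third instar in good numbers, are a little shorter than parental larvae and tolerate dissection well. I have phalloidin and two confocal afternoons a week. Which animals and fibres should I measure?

My samples also differ in a second trait that could feed the result. Body size is my chain length or surfactant mobility: sarcomeres can lengthen as third instars grow, so I might blame the chaperone for a shortening that any small larva would show. Reports are mixed, so I'll start by plotting sarcomere length against fibre length in each strain.

The halo problem calls for a second assay, but mine can be handled by matching, as with the pectins. I'll skip the TM6B siblings, since Tubby itself shortens sarcomeres, and record crawling, since reduced contraction can lengthen them. I'll pick similarly sized larvae, pin them alike and measure only VL3, including its full length. From the pilot I'll fix a common window, 400–500 µm if both strains cover it, then compare larval means inside it and report exclusions.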